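A colony that grows without cysteine is normally struck off as not being Legionella pneumophila, especially if it also fails to clump antibody-coated beads. Yet some true environmental isolates do both, for unknown reasons, so water contamination is undercounted. A definition drawn from familiar specimens excludes real ones that behave differently.

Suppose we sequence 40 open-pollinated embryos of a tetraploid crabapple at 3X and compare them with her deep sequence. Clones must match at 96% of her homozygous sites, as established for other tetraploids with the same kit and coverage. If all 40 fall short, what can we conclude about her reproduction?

Here too, the qualifying mark comes from other individuals, so an atypical true case may miss it. The match score corresponds to the cysteine test, and this tree to the odd isolate. Because all her clones share her genotype, they could fail together, and an apomict would be recorded as wholly sexual.

Some apple genotypes do mismatch their own DNA enough to mimic outcrossing, even when relatives of equal ploidy, processed identically, score normally. Nobody knows why. Leave the family unclassified until one to three replicate libraries of her own DNA have been sequenced at 3X. If these score like other mothers' replicates, the cutoff stands. If they score low, model her separately, and treat embryos that score like them as showing no evidence of foreign alleles. Then check her seeds by flow cytometry, since recalibration can still miss clones.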